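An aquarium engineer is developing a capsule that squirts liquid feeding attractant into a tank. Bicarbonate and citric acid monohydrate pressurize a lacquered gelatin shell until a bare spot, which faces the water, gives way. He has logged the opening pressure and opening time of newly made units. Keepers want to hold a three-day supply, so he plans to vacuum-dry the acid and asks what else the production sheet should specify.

Question 1. The spot that sets the opening pressure is gelatin in contact with water. Why does that matter for his plan?

Answer. Soaking gelatin seems to lose strength, so the longer gas takes to accumulate, the lower the pressure at release. Drying removes water that helps the powders react inside their nearly watertight shell. He could be left with less than half his pressure.

Question 2. What should the sheet specify?

Answer. Keep the monohydrate as supplied and blend it with 1.2 times its mass of bicarbonate. Do all blending, filling, gluing and foil-pouch sealing at 15–19% relative humidity. Keep the pouches at room temperature and omit desiccant, so that the shells do not turn brittle. This should hold the pressure for roughly three days, although release will come later.

Question 3. How can he tell whether it works in tank water?

Answer. That use is unproven, so he should log pressure over time for five or more units both before and after storage. Clumps and wall holes suggest early reaction, while a long lag with sound walls suggests insufficient water.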